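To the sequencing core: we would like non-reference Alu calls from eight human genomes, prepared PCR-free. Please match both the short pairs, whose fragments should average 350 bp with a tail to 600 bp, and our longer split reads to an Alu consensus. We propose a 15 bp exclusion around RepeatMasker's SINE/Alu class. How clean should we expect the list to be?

Amplification chimeras are not an issue with PCR-free libraries.

However, your exclusion covers less than the search can see, both in kinds of sequence and in distance. Whenever that is so, familiar material just outside the filter gets reported as a discovery, in predictable places.

Expect two clusters of false calls. A small one will sit at 7SL genes and pseudogenes, which resemble Alu by descent but belong to the srpRNA class. The other will surround reference Alus, where ordinary pairs with atypical fragment lengths look discordant and suggest insertions hundreds of bases away. Your totals would be too high, though we can't say by how much in advance.

We suggest rejecting any candidate within 200 bp of a 7SLRNA annotation, regardless of support. Around Alus, we would exclude about 600 bp on each side, once the fragment sizes are measured, for calls made from pairs alone. These should also have at least two fragments on each flank. Long split reads with a unique anchor locate the junction directly, so we would keep their calls even inside the 600 bp zone.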